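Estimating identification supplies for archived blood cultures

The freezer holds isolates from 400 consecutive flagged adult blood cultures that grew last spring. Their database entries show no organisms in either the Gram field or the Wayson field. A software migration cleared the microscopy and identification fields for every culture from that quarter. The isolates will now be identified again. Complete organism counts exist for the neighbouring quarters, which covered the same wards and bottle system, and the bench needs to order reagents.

1. Establish why the fields are empty. When organisms have actually escaped both stains, the group is enriched for those that microscopy misses, particularly yeasts, and each organism's prevalence must be weighted by its miss rate. Here the migration erased every entry regardless of what the slides showed. These are ordinary consecutive positives, so the ordinary isolate mix applies.

2. Calculate each organism group's proportion in the neighbouring quarters, excluding quality control samples. Those periods are a suitable reference because the wards and bottles were the same.

3. Multiply each proportion by the number of frozen isolates, counting mixed cultures once per isolate. No adjustment for staining is needed, since visibility played no part in selecting them. If staphylococci lead in the reference period, expect them to lead here, with yeasts at their usual small share.

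4. Order for those counts with the normal allowance for repeats and chance variation. Review stock after the first batch, because the mix can drift a little between seasons.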